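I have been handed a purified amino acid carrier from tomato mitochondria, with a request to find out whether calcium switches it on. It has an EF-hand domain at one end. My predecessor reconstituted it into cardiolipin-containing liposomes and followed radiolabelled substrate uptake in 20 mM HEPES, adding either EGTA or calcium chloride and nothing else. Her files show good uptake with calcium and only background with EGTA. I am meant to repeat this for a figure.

Her EGTA tubes leave the anionic lipids without divalent counter-charges. With so little salt, that can abolish uptake, probably by destabilising the vesicles, so adding calcium could make even an unregulated carrier look regulated. I'll reconstitute with magnesium and keep about 1.5 mM free Mg²⁺ in both conditions and the washes, allowing for what EGTA binds. I'll also test the carrier without its EF-hand domain. If that responds similarly, the sensor isn't responsible. Regulation is only credible if the intact carrier responds with magnesium present and the truncated one doesn't.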